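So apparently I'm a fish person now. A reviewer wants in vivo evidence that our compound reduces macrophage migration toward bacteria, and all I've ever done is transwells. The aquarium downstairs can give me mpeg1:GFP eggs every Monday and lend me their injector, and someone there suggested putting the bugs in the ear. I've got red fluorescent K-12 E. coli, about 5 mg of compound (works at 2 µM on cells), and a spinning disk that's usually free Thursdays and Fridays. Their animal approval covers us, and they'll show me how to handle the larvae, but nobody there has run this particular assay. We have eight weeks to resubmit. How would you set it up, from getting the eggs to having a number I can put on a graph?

I'd use the ear, injecting at 3 days and counting macrophages per otic vesicle four hours later. Monday's eggs will be ready on Thursday. Stick to that day, because by Friday (4 days) macrophages tend to gather around the vesicle and enter less readily, so inside counts could hide your compound's effect. If you must inject on Fridays, include a surrounding band, fixing its width in a pilot against PBS controls, and don't pool ages.

Raise the eggs at 28.5°C in E3, adding 0.003% PTU from 24 hours to block pigment, and select GFP-positive larvae on Wednesday. Make 10 mM compound aliquots in DMSO. Uptake is unpredictable, so first try 1, 3 and 10 µM in the water (0.1% DMSO), keeping the highest dose that leaves circulation and swimming normal.

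On Thursday, pretreat for two hours, anaesthetise in 0.016% tricaine and inject 1 nl of PBS containing roughly 3,000 washed bacteria. Calibrate drops in oil and plate some to check the dose. Return larvae to compound or vehicle, then mount them sideways in 1% low-melting agarose and take 20x stacks at 3 µm steps.

Compare PBS and bacteria, each with and without compound, aiming for 20 larvae per group. Count blind, plot each larva, and test the treatment by infection interaction with week as a block. Count tail macrophages too, to exclude depletion.

Allow two weeks for practice and dosing, three for independent clutches and three for slippage and writing. If bacteria barely beat PBS in the pilot, raise the inoculum or switch to the hindbrain ventricle at 2 days, an easier target, fixing on Wednesday for Thursday imaging.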